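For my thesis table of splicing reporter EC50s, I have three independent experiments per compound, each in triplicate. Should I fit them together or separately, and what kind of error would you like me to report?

Fit each independent experiment separately, then report the geometric mean of the three EC50s with a 95% confidence interval. The triplicate wells only measure technical scatter, so your n is three, and pooling all nine as independent would overstate the precision.

Normalize each experiment to its own controls, average the triplicates, and fit a four-parameter logistic curve. Take the mean and standard deviation of the three log EC50s. The interval is the mean plus or minus 4.30 times the standard error, which is the standard deviation divided by the square root of three. Back-transform the mean and both limits, and expect a fairly wide, asymmetric interval.

Mean pEC50 with its standard deviation is a good alternative if you mainly want to show reproducibility. If one experiment has a poorly defined plateau, a global fit sharing the slope or plateau can help, provided each experiment keeps its own EC50.

Include the maximal response, since splicing modulators can differ as much in efficacy as in potency, and list the individual EC50s if space allows. Where the midpoint lies beyond your range, report it as greater than the highest concentration tested. Your footnote could read, "EC50 values are geometric means (95% CI) of three independent experiments, each performed in triplicate."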